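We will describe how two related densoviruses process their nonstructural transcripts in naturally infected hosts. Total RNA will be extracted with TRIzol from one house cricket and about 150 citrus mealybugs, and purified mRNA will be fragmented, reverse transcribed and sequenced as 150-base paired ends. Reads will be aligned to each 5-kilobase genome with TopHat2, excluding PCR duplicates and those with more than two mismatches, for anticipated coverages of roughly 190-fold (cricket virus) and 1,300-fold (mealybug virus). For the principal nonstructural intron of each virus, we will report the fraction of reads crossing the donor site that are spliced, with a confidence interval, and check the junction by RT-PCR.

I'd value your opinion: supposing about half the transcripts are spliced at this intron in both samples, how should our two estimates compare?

If these estimates proved wrong despite a convincing RT-PCR, I would look first at what you counted as unspliced. Densovirus DNA carried through TRIzol could supply unspliced reads, and confirming the junction would not expose that. However, pulling 50% down to 40% requires contaminating reads equal to a quarter of the genuine ones. After both phase separation and mRNA purification, that seems unlikely, and DNase treatment with a no-RT qPCR would check it cheaply.

Duplicate removal could also distort a deeply sequenced small genome by discarding independent fragments. Here, though, 1,300-fold coverage means only about four fragments starting at each position, spread over many insert lengths. Provided duplicates are defined by both ends, accidental losses should be roughly a few percent and similar for both forms.

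Greater depth may also reveal more rare junctions in the mealybug virus, but you are measuring a fraction at one abundant junction. Depth changes its precision without changing its expected value.

I would therefore expect both estimates to be near 50%, with the mealybug interval about 2.6 times narrower. If coverage at the donor resembles the average, the 95% intervals will be roughly ±7 percentage points for the cricket virus and ±3 for the mealybug virus, so a gap of up to about eight points would be unremarkable. Count overlapping mates once and require the same overhang for spliced and unspliced reads. Those intervals describe read sampling in one cricket and one pool, rather than variation among hosts.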